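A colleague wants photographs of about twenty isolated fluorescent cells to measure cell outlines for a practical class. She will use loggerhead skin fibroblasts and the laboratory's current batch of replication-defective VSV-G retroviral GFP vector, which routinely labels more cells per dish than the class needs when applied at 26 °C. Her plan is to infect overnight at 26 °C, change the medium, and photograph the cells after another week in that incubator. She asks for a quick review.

The deciding point is how many labelled cells the work requires. Infection at 26 °C is inefficient for this pairing of cells and vector, and that becomes a problem when it leaves too few cells for an experiment or leads someone to reject a good stock. In those circumstances, the right step is 12–20 hours of infection at 37 °C followed by a return to 26 °C, which labels around a third of the culture.

Here, the same batch already supplies more than enough cells at the growth temperature. Additional green cells would contribute nothing to twenty photographs, and warming would risk heat stress for a gain she cannot use. A temperature comparison would not change her decision either.

She should seed sparsely enough for the cells to divide and their edges to remain visible, handle the vector at biosafety level 2, and keep an untreated dish for judging background fluorescence. I recommend running the plan as written, at 26 °C throughout.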